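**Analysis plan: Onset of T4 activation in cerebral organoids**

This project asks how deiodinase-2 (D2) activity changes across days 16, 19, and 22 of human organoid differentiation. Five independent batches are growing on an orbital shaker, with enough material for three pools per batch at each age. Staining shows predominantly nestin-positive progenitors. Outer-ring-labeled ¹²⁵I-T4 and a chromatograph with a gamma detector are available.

**Primary measurement.** All rates will come from sonicates. Medium from intact organoids at this stage can test negative while D2 is active, so it could misdate the enzyme's onset. Progenitors may keep their T3, though this has not been demonstrated.

**Reactions.** Pools will be disrupted in ice-cold 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose. After sampling for protein, we will bring dithiothreitol to 20 mM. Pilot tubes will hold 75 µg protein, 2 nM T4, and 100,000 cpm freshly purified tracer in 200 µL. Because deiodinase-3 could consume the product, every tube will contain 10 nM unlabeled T3. Following two hours at 37°C, the complete mixture will be extracted with methanol and chromatographed.

**Acceptance.** We require linear product formation and less than 20% substrate use. Any T2 or reverse T3 will prompt an increase in unlabeled T3.

**Outcome.** With f as the fraction of counts in T3 minus the tissue-free blank, activity equals 2f × total pmol T4 ÷ (mg × hours). Pools will be averaged by batch and age, and reported as enzyme capacity.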